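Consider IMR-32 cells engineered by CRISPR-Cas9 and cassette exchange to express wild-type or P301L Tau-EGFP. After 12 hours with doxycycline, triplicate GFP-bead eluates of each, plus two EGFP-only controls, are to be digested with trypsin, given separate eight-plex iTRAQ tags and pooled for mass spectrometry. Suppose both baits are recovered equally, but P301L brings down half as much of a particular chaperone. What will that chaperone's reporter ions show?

The two baits differ by one residue, and that residue lies within a tryptic peptide: HVPGGGSVQIVYK in wild-type Tau and HVLGGGSVQIVYK in the mutant. This is useful if one wonders whether a clone could carry the wrong construct, or a tube receive the wrong tag. Reversing the result would require the two lines, or both whole sets of triplicates, to be exchanged, while a single swap would stand out as a discordant replicate. Nothing here suggests either mistake, and the variant peptides, when detected, confirm which channels contain which bait within the same run. The channel assignments can be taken as given.

Because the tags are isobaric, each chaperone peptide from the pooled samples appears as a single precursor. Fragmentation releases the eight reporters, at m/z 113 to 119 and 121, whose intensities reflect the contribution of each eluate.

The three P301L reporters will be about half as intense as the three wild-type reporters, consistently across the chaperone's peptides. The two EGFP-only channels will show only low background if the chaperone is captured through Tau. Peptides shared by the two baits will give ratios near 1, so normalising to Tau leaves the chaperone's mutant-to-wild-type ratio at about 0.5, or −1 on a log2 scale. As usual with iTRAQ, co-isolated peptides may compress the measured ratio a little towards 1, but it will still show less chaperone recovered with P301L Tau.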